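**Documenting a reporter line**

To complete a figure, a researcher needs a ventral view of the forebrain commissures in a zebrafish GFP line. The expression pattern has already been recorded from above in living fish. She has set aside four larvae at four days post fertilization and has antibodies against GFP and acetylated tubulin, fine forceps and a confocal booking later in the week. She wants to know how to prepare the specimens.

Removing the eyes, jaw and gills by hand becomes a bottleneck when brains are needed by the dozens or hundreds. Fixation in 2% trichloroacetic acid followed by brief collagenase digestion then releases them in bulk, at some cost to antigens and bright-field detail. Here there are only four larvae, or about twenty minutes of dissection, so the standard preparation is right. She should anesthetize them, fix in paraformaldehyde, wash and dissect out the brains. She can then stain as usual and mount them ventral side toward the objective.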